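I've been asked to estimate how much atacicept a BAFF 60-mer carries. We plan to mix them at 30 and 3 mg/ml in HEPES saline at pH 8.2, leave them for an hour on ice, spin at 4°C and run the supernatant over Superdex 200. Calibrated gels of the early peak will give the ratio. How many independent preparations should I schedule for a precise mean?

The obvious worry is that unbound receptor will inflate the ratio, but the column separates it from the particles.

I'm less comfortable about keeping only part of each tube. Whenever the discarded part differs from the rest, replicates merely agree on a distorted answer. Retinal dissection does this by trimming away the sparsely populated edge, so even perfect counting gives too few cells and too high a density.

My trimmed edge would be the pellet. Nothing in the analogy says what it holds, but for this pair that is known: the complex precipitates almost completely on ice. I'd be calculating ratios from an almost empty peak, and might blame irreversible crosslinking for the loss.

In fact, the precipitate redissolves at room temperature into intact, coated particles, for reasons unknown. I'll chill and rewarm an aliquot to confirm this, then keep the cold pellet and check the supernatant for BAFF. I'll dissolve the pellet in the same buffer at room temperature, with column, buffer and collector equally warm. Three pilot preparations made that way, checked for both proteins by gel and for single particles by microscopy, will supply the scatter from which I choose the final number.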